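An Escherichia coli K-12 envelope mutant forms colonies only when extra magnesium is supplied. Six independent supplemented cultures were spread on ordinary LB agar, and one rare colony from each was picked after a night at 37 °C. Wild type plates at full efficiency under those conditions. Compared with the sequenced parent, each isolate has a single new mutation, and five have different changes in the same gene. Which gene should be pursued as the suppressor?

A mutation reaches the sequencer either because it helped its cell get picked or because it rode along. Recurrence in a gene therefore has three possible sources: relief of the defect, a general advantage in the assay, and chance.

The second source matters when normal cells can also win by improving, as at an edge expanding through soft agar for days. Clones can then accumulate both kinds of useful mutation, and separating them requires sequencing wild type selected the same way.

Here, wild type already plates at full efficiency. The only test was forming a colony overnight, so normal cells have essentially nothing to gain, and the second source drops out. Consistent with this, each isolate has just one change to explain its growth.

That leaves chance to exclude. If the gene receives a fraction p of random mutations, five hits among six have probability 6p^5(1 − p). With p near 1/4,000, this remains negligible after multiplying by roughly 4,000 genes.

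Count hits as usual and pursue the recurrent gene. Confirm it by rebuilding one allele in the parent and plating without extra magnesium.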